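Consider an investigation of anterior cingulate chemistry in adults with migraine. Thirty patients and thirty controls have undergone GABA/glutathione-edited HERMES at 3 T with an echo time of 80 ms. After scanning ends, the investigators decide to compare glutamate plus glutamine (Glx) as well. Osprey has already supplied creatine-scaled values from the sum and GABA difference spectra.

Prespecify the difference estimate, keep the sum for a sensitivity analysis, and label the comparison exploratory. Never pool the two.

Avoiding subtraction gives the sum less protection than one might expect. Both spectra contain all transients, yet the between-subject coefficient of variation (SD/mean) of adult cingulate Glx is roughly 20–25% for the sum and 10–17% for the difference. Sum Glx may also depend on linewidth, so poorer shimming in patients could resemble a migraine effect.

Lower variability does not establish accuracy. Neither estimate dependably reproduces the participant ranking given by short-TE PRESS, and rescaling cannot change a ranking. A confirmatory study therefore needs PRESS in the same voxel. Substitute HERMES only if paired data give a consistency intraclass correlation above about 0.75.

Because laboratories report mixed findings, verify the pattern locally. Before unblinding, compute each estimate's coefficient of variation and linewidth correlation, and inspect frequency drift, which affects the difference estimate. Then compare spectral quality between groups and include linewidth, and scanner where relevant, in the model.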